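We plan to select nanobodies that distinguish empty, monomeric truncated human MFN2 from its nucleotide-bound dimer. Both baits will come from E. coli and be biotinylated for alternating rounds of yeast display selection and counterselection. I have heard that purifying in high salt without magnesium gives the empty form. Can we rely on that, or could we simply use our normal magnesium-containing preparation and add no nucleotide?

You can rely on it for this construct. It yields empty monomer that still binds nucleotide and dimerizes with GTP. Your normal preparation will contain host GTP or GDP and be mostly dimer, so the two baits would be much alike and counterselection would discard binders you want.

Keep lysis and Ni-NTA binding, washing and elution at 1 M NaCl, pH 7.5. Follow with overnight dialysis in 800 mM NaCl. None of these buffers, nor any cleavage buffer, should contain magnesium. Finish by gel filtration into 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

After biotinylation, remove the reagents, confirm the mass by light scattering, and assay a denatured sample for nucleotide by HPLC, since size cannot reveal GDP on a monomer.

For specificity controls, truncated human MFN1 can be made normally. Test other mitofusins for nucleotide and try this treatment on any that carry it.

Use stripped MFN2 as your empty bait, and incubate a portion with GTP and isolate the dimer for the other.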